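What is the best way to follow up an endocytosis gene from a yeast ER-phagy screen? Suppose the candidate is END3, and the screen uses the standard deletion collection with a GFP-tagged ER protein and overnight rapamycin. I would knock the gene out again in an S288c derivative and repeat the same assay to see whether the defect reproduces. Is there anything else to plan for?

Screen results come from strains that have been passaged repeatedly, giving suppressors a chance to spread. That may be why library end3Δ looks much healthier than fresh knockouts, although an incorrect strain would also fit. The contrast is only qualitative, with one library strain. Fresh knockouts are too damaged to score after 16 h in rapamycin.

Confirm the library deletion by PCR. Then count dead cells in two remakes and their parent after 3 and 16 h in 200 ng/mL rapamycin. If the remakes die, deplete degron-tagged End3 and Pan1 with 250 μM auxin for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Run vehicle, pre-rapamycin and auxin-treated wild-type controls.

Is this sure to work? No. Joint depletion does prevent the rapamycin-induced rise, but your run counts only if the controls show that rise and the treated cells stay alive. The readout also misses later blocks in degradation.

Keep the overnight assay if your remakes survive it, and otherwise switch to depletion and the 3 h readout.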